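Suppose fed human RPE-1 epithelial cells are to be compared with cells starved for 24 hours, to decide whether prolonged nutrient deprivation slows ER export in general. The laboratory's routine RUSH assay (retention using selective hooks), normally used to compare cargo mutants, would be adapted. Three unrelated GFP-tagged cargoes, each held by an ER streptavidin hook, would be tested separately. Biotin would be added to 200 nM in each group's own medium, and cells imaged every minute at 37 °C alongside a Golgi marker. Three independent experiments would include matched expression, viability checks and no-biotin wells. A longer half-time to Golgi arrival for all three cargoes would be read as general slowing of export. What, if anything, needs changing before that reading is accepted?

If starvation slows export generally, all three cargoes should reach the Golgi later. However, your clock starts at biotin addition, so it also counts the time for biotin to enter the cell and free the cargo from its hook. A delay there would affect all three cargoes too.

Matched expression deals with differences in cargo load, and viability checks deal with dying cells. The no-biotin wells reveal leakage, but say nothing about how quickly release happens. Using unrelated cargoes doesn't help with this either, because they share the release mechanism.

Could release be slow enough to matter? RUSH commonly uses about 40 µM biotin, 200 times your dose. At 200 nM, entry is expected to depend largely on a sodium-dependent vitamin transporter operating below saturation. An overexpressed hook could plausibly present micromolar binding sites, so cells would need to accumulate several times the external concentration to fill them. Uptake could therefore take up an appreciable part of your half-time.

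That matters little when comparing mutants in the same medium, where uptake is shared. Here, 24 hours of starvation could change transporter activity, and the two media may differ in competing pantothenate and in background biotin that partly occupies the hooks beforehand. The net direction is uncertain, but slower release in starved cells could produce your entire predicted result with export unchanged.

I would therefore raise biotin to 40 µM in each group's own medium, and confirm for one cargo, in both fed and starved cells, that a higher dose such as 120 µM shortens the half-time no further. If it does shorten it, use the dose at which both groups level off. A delay that persists for all three cargoes under those conditions would support a general slowing of ER-to-Golgi transport.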